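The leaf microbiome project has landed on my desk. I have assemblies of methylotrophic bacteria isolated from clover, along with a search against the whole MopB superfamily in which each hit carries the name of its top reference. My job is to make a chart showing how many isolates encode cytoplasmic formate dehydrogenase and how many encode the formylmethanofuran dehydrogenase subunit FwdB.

A search produces these names by adding up similarity over hundreds of residues, so losing the one that binds the metal costs almost nothing. Both of my targets have relatives without the cofactor: Nqo3/NuoG resembles formate dehydrogenase, and the scaffold FhcB resembles FwdB. Having those relatives in the database will not keep them out of my bars.

I therefore need to read the ligand position in every sequence, including the most convincing matches. I'll search the DNA and translate entire genes so that selenocysteine isn't mistaken for a stop. Then I'll align each group with its catalytic and cofactor-less references, letting a known structure guide me past the iron-sulfur cysteines to the right column. Cysteine or selenocysteine stays, a clear absence goes, and anything unreadable remains unresolved. A tree and neighboring genes will provide a cross-check.

Each bar will show isolates with a surviving sequence over all isolates, with and without the unresolved cases. I can't predict the fraction excluded, so I'll measure and report it. Even the survivors will show only potential activity.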